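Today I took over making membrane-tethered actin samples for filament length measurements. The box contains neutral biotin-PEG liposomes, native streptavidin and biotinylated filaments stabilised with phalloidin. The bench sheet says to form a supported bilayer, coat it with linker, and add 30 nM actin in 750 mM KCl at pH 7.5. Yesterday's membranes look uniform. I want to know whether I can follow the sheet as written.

Loading at high salt is the usual way to discourage sticking, but with positively charged avidin it also removes the attraction that brings actin within binding reach. My linker is native streptavidin, with a pI near 5. Both it and actin are negative here, so there is no such attraction to lose, and screening helps them meet.

I will follow the sheet, allowing ten minutes per addition and rinsing at 750 mM KCl. I will look for stationary lines in TIRF and include the routine biotin-blocked control for specificity.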